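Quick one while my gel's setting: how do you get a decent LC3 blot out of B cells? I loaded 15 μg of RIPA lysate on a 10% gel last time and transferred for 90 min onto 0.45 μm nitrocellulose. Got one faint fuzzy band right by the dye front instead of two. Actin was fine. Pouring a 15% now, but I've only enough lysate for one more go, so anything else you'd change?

The 15% gel fixes the main problem, as both LC3 forms run near the front on 10%. Stop while the dye is still about a centimetre from the bottom.

I'd also switch to 0.2 μm PVDF, wetted in methanol, and wet transfer cold at 100 V for 45 to 60 minutes with 20% methanol and no SDS. If you only have nitrocellulose, use 0.2 μm if possible.

Load 30 μg if you have it, freshly heated in sample buffer. Incubate with anti-LC3B overnight at 4°C, typically 1:1,000, and use sensitive ECL. Expect LC3-I around 16 to 18 kDa and LC3-II around 14 to 16.

Borrow some chloroquine-treated cell lysate for a spare lane if you can. It identifies LC3-II, so even a single B-cell band will be interpretable.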